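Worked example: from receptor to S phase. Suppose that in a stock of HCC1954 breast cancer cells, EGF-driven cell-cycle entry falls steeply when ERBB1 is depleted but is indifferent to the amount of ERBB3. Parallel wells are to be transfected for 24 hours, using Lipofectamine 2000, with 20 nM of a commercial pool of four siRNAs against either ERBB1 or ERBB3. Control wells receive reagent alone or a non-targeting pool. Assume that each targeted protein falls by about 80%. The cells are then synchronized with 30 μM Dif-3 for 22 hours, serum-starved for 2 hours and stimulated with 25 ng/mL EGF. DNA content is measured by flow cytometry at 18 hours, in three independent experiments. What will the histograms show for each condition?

The obvious reading is that only ERBB1 depletion will keep cells out of S phase. Dif-3 gathers cells in G1, and after release and 18 hours of EGF, many control cells should have begun replicating their DNA.

Because the ERBB genes are related, we might ask whether either pool also silences the other receptor. If the ERBB3 pool strongly depleted ERBB1, it too would block entry and make ERBB3 look necessary. However, efficient cleavage requires a near-perfect match over about 19 nucleotides. Related proteins differ considerably at the RNA level, and commercial pools are designed to avoid such matches. Each duplex is also present at only about 5 nM, limiting weaker off-target effects. Any spillover from the ERBB1 pool onto ERBB3 would be harmless, since these cells are indifferent to its level.

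The first reading therefore holds. Reagent-only, non-targeting and ERBB3-depleted wells will give similar histograms, with a substantial S-phase population and some cells reaching 4N. ERBB1-depleted wells will show a taller G1 peak and markedly fewer cells in S and G2/M.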